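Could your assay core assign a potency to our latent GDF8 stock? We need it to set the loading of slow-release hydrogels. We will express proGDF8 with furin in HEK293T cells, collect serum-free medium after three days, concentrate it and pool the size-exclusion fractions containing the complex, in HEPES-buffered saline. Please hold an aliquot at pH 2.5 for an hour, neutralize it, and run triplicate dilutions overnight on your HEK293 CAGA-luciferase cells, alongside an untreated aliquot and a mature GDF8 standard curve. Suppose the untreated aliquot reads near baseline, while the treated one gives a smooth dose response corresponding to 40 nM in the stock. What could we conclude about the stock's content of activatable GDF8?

The untreated aliquot is quiet and the acidified one signals, so the stock contains something latent that acid releases. Whether all of it is GDF8 depends on what else could pass through this preparation.

Incomplete furin cleavage would leave precursor that stays inactive, but that is properly excluded from a measure of activatable material. Neutralization adds salt, although reading a 40 nM stock takes enough dilution to make that unimportant. HEPES-buffered saline is similarly harmless. Acid could damage some ligand, or the prodomain could rebind, but I would expect a modest underestimate from either.

Serum-free medium removes bovine growth factors, yet the HEK293T cells spend three days secreting their own proteins, probably including some latent TGF-beta. The concentrator would retain it. Size exclusion should remove its large complexes, but the small latent complex, at roughly 100 kDa, could overlap latent GDF8. Acid activates it efficiently, and the CAGA reporter responds to Smad3 whichever ligand is responsible. It would therefore give the same quiet baseline and a smooth response after treatment.

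Could there be enough to matter beside an overexpressed protein? By mass it should be minor, but these cells can respond to TGF-beta at concentrations tens of times lower than GDF8. Ten picomolar in the medium, concentrated fiftyfold, would be half a nanomolar before column losses, which could mimic a sizeable share of 40 nM. Those figures are illustrative, but they stop me from dismissing it.

I would conclude that the stock contains 40 nM GDF8 equivalents of acid-activated reporter activity, with its actual GDF8 content still unassigned. Before you load hydrogels, I would repeat the titration with a pan-TGF-beta neutralizing antibody, adding it to the GDF8 standards too, and assign potency from the activity that survives. I am confident that the present assay cannot distinguish the two ligands, though I cannot tell whether the correction will be small or large.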